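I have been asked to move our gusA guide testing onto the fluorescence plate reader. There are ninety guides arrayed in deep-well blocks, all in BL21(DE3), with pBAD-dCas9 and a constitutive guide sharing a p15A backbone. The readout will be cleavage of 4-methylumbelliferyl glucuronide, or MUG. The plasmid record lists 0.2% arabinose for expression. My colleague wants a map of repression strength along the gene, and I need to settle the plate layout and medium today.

A map needs plenty of room between full activity and background. Since gusA is a carbon-utilization gene, 0.2% arabinose would take much of that room away, probably by catabolite repression. Changing detectors will not put the enzyme back, and neither will adding arabinose to my reference wells. This backbone can leak enough dCas9 for knockdown on the order of a hundredfold, even when a blot shows little protein. My default medium will therefore contain no arabinose.

1. I will pilot three guides on the non-template strand within about 500 bases of the start codon. Beside them go no-guide wells with and without glucuronide, plus a gusA deletion if we have one.

2. I will dilute overnights 1:50 into selective LB with no sugar supplement and grow them for three hours at 37°C. To turn on gusA, I will use 1 mM p-nitrophenyl glucuronide, since 2–5 mM slows growth.

3. I will wash away the yellow product, measure OD600, and permeabilize with SDS and chloroform in solvent-resistant blocks. These guides also silence the downstream transporter, so intact cells would mix uptake into my answer.

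4. I will add buffered MUG to aliquots in a black plate and read every minute, exciting near 365 nm and collecting near 450 nm. A dilution series of the control will show where the reader is linear.

5. I will divide each blank-corrected slope by cell volume and OD600, then calculate induced control over guide.

6. If glucuronide lifts the control about a hundredfold and good guides undo most of that, I will run all ninety this way and plot knockdown against position.

7. If every pilot guide disappoints, I will work upward from very little arabinose, with a no-guide well at each dose. I know of no dose established as harmless, so that well must keep its activity.

Should we change strain, medium or backbone, I will repeat the pilot, because the leak may change too.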